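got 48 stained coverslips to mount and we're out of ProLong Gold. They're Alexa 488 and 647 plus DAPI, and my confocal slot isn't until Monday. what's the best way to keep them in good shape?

Keep them unmounted in PBS at 4°C in the dark. Alexa 488 and 647 on fixed cells should hold up well for several days. Put them cell side up in two 24-well plates with about 1 ml per well, seal with Parafilm and wrap in foil, since drying out is the main risk. For more than a few days, add 0.02% sodium azide. If an antibody binds weakly, postfixing all of them in 2 to 4% PFA for ten minutes, followed by three washes, helps keep it in place.

If you can borrow or get ProLong Gold or Diamond, mount at least 24 hours before your slot and cure them flat at room temperature in the dark. Fluoromount-G or Mowiol with DABCO also works and sets overnight. I'd avoid standard Vectashield, which can quench Alexa 647.

If nothing turns up, make 90% glycerol with 20 mM Tris at pH 8 and 0.5% n-propyl gallate. Use about 5 µl per 12 or 13 mm coverslip, seal with nail varnish and store at 4°C. You can image as soon as the seal dries.

Use the same mountant for everything you'll compare, and check one coverslip before mounting the rest. DAPI can leach out in PBS, but five minutes at 1 µg/ml brings it back.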